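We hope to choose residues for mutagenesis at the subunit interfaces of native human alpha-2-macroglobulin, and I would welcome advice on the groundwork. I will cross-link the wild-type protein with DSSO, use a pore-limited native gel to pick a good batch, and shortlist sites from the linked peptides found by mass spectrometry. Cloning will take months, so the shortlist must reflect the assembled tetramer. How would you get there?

Choose your batch by size-exclusion chromatography. Your gel will probably show dimers, as DSSO-treated native alpha-2-macroglobulin partly splits on such gels even when it elutes whole. Modified lysines might weaken an interface, but that idea is untested, so do not pick mutations on the strength of it.

Load treated protein and a solvent-only control at equal concentrations onto Sephacryl S-300 HR, and confirm that both emerge at the tetramer position. Given sufficient recovery, pool the treated peak without shoulders, digest it regardless of the dimer band, and build your shortlist from those peptides.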